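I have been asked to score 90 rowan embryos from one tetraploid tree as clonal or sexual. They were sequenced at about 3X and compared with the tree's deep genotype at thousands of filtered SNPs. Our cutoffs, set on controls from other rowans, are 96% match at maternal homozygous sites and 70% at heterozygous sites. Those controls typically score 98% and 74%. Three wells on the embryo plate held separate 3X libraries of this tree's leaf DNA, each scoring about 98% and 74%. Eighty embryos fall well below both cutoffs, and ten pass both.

Most people would apply the existing cutoffs and call the eighty embryos outcrossed. Before I do, is there any reason a true clone of this tree would fail?

That can happen when a genotype matches its own DNA poorly at low coverage. Its background mismatches then look like paternal alleles, even though relatives with the same ploidy, depth and kit score normally. It would show up as low scores in shallow libraries made from the mother herself.

I already have three such libraries. They were prepared beside the embryos, sequenced to the same depth, and agree with the other controls on both measures. This tree has an ordinary baseline, so the shared cutoffs apply and I need no further calibration.

I will report the eighty as probably outcrossed and the ten as consistent with clonal origin. My report will carry the usual cautions that a selfed unreduced egg can pass both tests and that fifth-percentile cutoffs each reject about one true clone in twenty.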